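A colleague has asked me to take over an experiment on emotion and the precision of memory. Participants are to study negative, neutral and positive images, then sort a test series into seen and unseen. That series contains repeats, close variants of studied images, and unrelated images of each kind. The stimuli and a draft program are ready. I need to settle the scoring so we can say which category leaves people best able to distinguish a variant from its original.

What catches my eye is that forgetting an image earns a correct answer on its variant. "Unseen" covers both recognizing a difference and having no original come to mind, so a forgettable category could look precisely remembered.

I'll rewrite the program to accept "old" (identical), "similar" (resembles something studied) and "new" (wholly unfamiliar), with fixed instructions.

My discrimination score will be P(similar | variant) − P(similar | unrelated), computed per person and category and compared within subjects. The subtraction corrects for each category's tendency to attract "similar" anyway. Recognition gets its own score, P(old | repeat) − P(old | unrelated).

I'll list P(new | variant) − P(new | repeat) purely for continuity with older work. It may order the categories the opposite way, so I mustn't read it as success.

I also need the complete response table, since frequent "similar" answers to repeats would suggest that the key means "unsure." Support for this approach comes mainly from young adults tested immediately, so I'll pilot it with our own participants and timing.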